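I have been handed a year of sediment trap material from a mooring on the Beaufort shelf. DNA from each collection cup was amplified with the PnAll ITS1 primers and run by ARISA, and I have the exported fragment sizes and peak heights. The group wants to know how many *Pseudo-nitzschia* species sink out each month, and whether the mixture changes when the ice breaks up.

A peak appears whenever the primers amplify something, and its length alone does not establish the genus. These cups catch algae falling from ice, and PnAll perfectly matches *Fragilariopsis oceanica*, whose 190 bp product sits inside the *Pseudo-nitzschia* range. If I counted everything, its arrival could look like a new species at breakup. At half the signal, it would also halve every real proportion.

So I will calibrate sizes against sequenced products, keep 1 bp bins, and classify before calculating. My targets are *P. pungens* (142 bp), *P. obtusa* (147), *P. seriata* (150 and 151, counted once, with 150 shared by *P. australis*), *P. delicatissima* (168), *P. arctica* (178) and *P. granii* (180). Only these enter richness and each cup's denominator.

Unlisted sizes could belong to other polar genera, so they stay unassigned. I will report them and 190 bp separately as shares of total signal. Then I will recalculate with the unassigned peaks included and sequence any that alter the seasonal pattern, along with the common peaks.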